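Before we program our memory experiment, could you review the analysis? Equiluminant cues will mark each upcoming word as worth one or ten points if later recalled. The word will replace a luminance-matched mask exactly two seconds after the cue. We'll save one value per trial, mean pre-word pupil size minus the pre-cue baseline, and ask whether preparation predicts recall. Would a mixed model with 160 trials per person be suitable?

Most reviewers would ask about stimulus brightness, but your matching deals with that.

I'm more concerned that the one saved value describes the height of a trace that has barely begun to respond. When a cause acts shortly before a known moment and its effect unfolds slowly, height at that moment carries little information about it.

Learners probably ready themselves just ahead of each word, too late for much enlargement to accrue. Your predictor could consist largely of drift and leftover cue response, pulling its coefficient towards zero. Preparation would then seem irrelevant to memory, however good the model.

Keep the mixed model, but give it the speed of dilation, which can expose preparatory effort that mean size misses. Save the full traces, clean the blinks, and fit a line on every trial from about −700 to +300 ms around word onset. Decide the exact start from the grand average's final ascent, without looking at points or recall. Support for this window comes from condition averages, so check the reliability of your single-trial slopes. Then model recall from slope and point value, with size in a secondary analysis.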